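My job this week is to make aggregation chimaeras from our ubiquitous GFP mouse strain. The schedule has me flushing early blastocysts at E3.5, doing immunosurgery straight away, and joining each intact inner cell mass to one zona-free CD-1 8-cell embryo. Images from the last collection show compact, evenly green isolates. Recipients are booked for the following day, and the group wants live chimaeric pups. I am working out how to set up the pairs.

Orientation matters when an inner cell mass has a sorted primitive endoderm layer, at about E4.5. That layer must then face the host, or it stays outside in place of trophectoderm. Mine are isolated at E3.5 and used immediately, before the layer forms, so there is no face to choose and no need for an endoderm reporter.

I will join the pairs as they lie in M2 with phytohaemagglutinin, rinse them, and culture them in KSOM under oil. After about 24 hours, I will transfer them as planned.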